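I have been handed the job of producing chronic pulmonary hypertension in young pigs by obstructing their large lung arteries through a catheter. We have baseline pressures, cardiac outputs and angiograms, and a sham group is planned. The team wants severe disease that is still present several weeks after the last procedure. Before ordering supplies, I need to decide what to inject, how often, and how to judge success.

I need something that both persists and stays proximal. Clot fails the first requirement, and microspheres fail the second. Adding chopped silk to beads still tends to give mild disease. Long silk meets both requirements by itself, presumably by tangling, so I will order sterile size 0 and cut it to 15 cm.

In pigs of 25–30 kg, I will push each strand through the pulmonary sheath with its own hard saline flush, anticipating 15–30 per sitting. The weekly order will be left lung, right lung, left lung, with the right cranial lobe left open to take diverted blood.

Pressure will decide the dose. My successive cutoffs are pulmonary means above 40, 45 and 50 mmHg. I will break off sooner for sinking output, complete occlusion or a systemic mean under 60 mmHg, and I must still allow for deaths.

Success means about 50 mmHg four weeks later, with proximal plugs on angiography. The evidence is narrow and this length is not proven optimal, so if my first animals read low, I will find where the strands lodged before changing anything.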